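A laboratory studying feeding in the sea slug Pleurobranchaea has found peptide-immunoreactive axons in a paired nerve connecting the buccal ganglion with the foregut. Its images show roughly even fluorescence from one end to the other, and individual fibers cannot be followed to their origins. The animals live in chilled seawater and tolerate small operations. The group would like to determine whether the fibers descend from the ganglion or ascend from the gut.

Begin with what makes an axon stain. Peptide is manufactured in the cell body and shipped outward, leaving a stock all along the fiber. Interrupting the nerve can then do two things. New deliveries may collect on the connected side, and the stock may disappear from the disconnected side.

Dividing distance by transport speed estimates only the first effect, and typically suggests a day or less. Yet that buildup need not be visible. The second effect probably depends on degeneration, about which transport speed says nothing. In the esophageal nerve of living Aplysia near 15°C, dependable fading takes about three days. You should therefore plan around a slow loss. That interval has limited support and cannot be assumed for Pleurobranchaea, so the procedure must include a time course.

1. Anesthetize each animal, keep it in cooled, aerated seawater, and expose the nerve through a small incision.
2. Tie one nerve with 6-0 silk between the ganglion and its first branches, tightly enough to effectively sever the axons. Leave its partner intact.
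3. Close the wound, hold the temperature steady, and check that feeding resumes.
4. Wait three days for the first group, and longer for others, perhaps five and seven days.
5. Fix the ganglion with both nerves attached, and immunostain them together.
6. Compare the whole length of each segment with the matching stretch of intact nerve. Comparing the two sides of the knot alone cannot tell you whether one rose or the other fell.
7. Read the direction once fading is consistent. Loss between ganglion and knot implies mostly peripheral cell bodies, while loss beyond the knot implies mostly central ones. The connected side may look entirely normal. If neither side changes, the question remains open.
8. Backfill toward the inferred source with biocytin and look for filled cells that also stain for the peptide. Use several preparations, since small neurons fill poorly.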